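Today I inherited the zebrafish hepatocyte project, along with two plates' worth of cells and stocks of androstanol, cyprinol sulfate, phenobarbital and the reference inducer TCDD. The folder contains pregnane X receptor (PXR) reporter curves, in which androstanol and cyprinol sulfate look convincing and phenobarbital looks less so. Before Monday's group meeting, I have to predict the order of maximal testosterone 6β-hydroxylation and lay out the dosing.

Copying the reporter order would be easy, but those curves mainly tell me where to dose. Hepatocytes might remove a steroid or bile salt much faster than reporter cells do.

My tentative prediction is TCDD first, phenobarbital at about half its activity, androstanol at half that again, and cyprinol sulfate barely above baseline. The absence of a constitutive androstane receptor does not rule phenobarbital out, since it activates PXR at high concentrations.

I will bracket 20 μM for androstanol, follow the reporter range for cyprinol sulfate, and run phenobarbital through 1 mM up to 3 mM. After 48 hours I will check viability, measure activity, and fit each curve's midpoint and plateau.

TCDD is the dosing exception, needing a series around 0.15 nM, far below its PXR range. If ethoxyresorufin O-deethylase rises with the same midpoint, that will point to the aryl hydrocarbon receptor.

These expectations have slender support, and the clearance idea is unproven. I will save medium at the start and end to see whether the steroid and bile salt disappear.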